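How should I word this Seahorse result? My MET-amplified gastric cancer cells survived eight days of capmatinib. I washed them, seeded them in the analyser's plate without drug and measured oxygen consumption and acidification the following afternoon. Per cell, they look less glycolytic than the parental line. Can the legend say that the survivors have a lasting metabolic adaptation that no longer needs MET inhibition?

That wording needs a phospho-MET measurement. A kinase can stay suppressed after washing, which could itself lower glycolysis. Whether that happens with your protocol is unknown, so blot phosphorylated and total MET from matched wells at assay time, beside parental and on-drug controls. Downstream ERK can mislead through bypass signalling. If MET is still suppressed, sample over the following days and rerun the analyser at first recovery, with and without capmatinib. Retest tolerance then, because it can fade too. For now, write "one day after washout, when MET suppression may persist".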